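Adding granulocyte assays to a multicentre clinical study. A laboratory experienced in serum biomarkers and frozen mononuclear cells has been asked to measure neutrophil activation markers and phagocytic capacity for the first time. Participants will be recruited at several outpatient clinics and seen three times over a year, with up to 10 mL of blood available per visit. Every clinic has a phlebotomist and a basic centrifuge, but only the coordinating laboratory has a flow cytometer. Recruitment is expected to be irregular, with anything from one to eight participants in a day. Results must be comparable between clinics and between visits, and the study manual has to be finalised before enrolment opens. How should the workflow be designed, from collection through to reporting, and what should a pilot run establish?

I would use whole blood, couriered to the coordinating laboratory and assayed at a fixed interval after collection. Neutrophils change within hours and do not survive freezing functionally, so your mononuclear cell workflow will not transfer.

1. Book morning visits and collect 4 mL in sodium heparin for phagocytosis, 2 mL in EDTA for a blood count, and 2 mL in citrate for markers. Record draw time, recent infection and steroid use.
2. Ship unspun at 18 to 22 °C with a temperature logger. Provisionally start assays at 3 to 4 hours, even for the nearest clinic.
3. Stain 100 µL aliquots, unstimulated and after fMLP (1 µM, 10 minutes, 37 °C), for CD45, CD15, CD16, CD11b, CD62L, CD66b and viability, then lyse and fix.
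4. Incubate duplicate 100 µL aliquots with pHrodo bacterial particles for 15 to 30 minutes at 37 °C, alongside an ice control. Standardise the particle to neutrophil ratio and acquire promptly.
5. Reserve single reagent lots, set the cytometer to daily bead targets, and collect 10,000 neutrophils per tube using a locked gating template.
6. Report median fluorescence, stimulated fold change, percentage phagocytosing and uptake per positive cell, with processing delay and quality flags.

For distant clinics, stabilise blood on site for markers, after checking that each epitope survives fixation. Phagocytosis would need a heat block, prepared reagents and a validated fixable assay, or restriction to nearby sites. If you choose local processing, use it everywhere.

In the pilot, test about ten donors, including patients, at 0, 2, 4, 6 and 24 hours. Establish the acceptable delay for each endpoint, a particle dose below saturation, operator agreement and variation between repeat draws. Aim for replicate CVs below about 15%. Finally, rehearse every courier route and an eight participant day, then write the rejection and redraw rules into the manual.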